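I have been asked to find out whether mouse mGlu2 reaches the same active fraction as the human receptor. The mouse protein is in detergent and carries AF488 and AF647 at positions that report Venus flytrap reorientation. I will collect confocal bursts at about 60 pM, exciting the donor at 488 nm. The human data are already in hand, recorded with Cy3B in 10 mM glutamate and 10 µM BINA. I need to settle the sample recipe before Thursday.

First, I should cut BINA to 1 µM and keep glutamate at 10 mM. BINA adds fluorescent background at 488 nm, so copying the green-excited recipe could bury my bursts. Subtraction would not bring them back. With saturating glutamate, 1 µM should leave bursts distinguishable and still reorient the domains fully. A tenfold weaker stock will keep the solvent matched.

The background warning is qualitative and comes from one setup, so I will record protein-free buffer with and without BINA at my working power. With a 0.16 ms interphoton limit, I need rates well below 6 kHz. For each channel and condition, I will then subtract background rate times burst duration from the raw counts.

I also want proof that 1 µM saturates this mouse preparation. I will label some with Cy3B as the donor and compare reoriented fractions at 1 and 10 µM. A closure sensor would not settle this, since glutamate already closes most domains.

Because the dyes differ, I will compare the species by state populations and list each BINA dose.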